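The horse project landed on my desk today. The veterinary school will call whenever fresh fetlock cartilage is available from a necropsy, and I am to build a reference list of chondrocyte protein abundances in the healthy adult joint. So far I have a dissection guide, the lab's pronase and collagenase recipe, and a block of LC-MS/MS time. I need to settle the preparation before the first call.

My first instinct is to digest quickly and add cycloheximide, so the cells cannot make stress proteins on their way out. But they would keep signaling and degrading proteins, and my reference would underrepresent everything short-lived.

Nobody needs these cells alive, so I can stop their metabolism inside the tissue. I will bring cold 0.1% paraformaldehyde to necropsy and give the fragments 2 hours at 4°C. The pathologists' 4% could hamper both release and extraction. After a PBS wash come 0.1% pronase for an hour and 0.1% type I collagenase overnight with shaking, both at 37°C. Then I will strain, wash and freeze the cells for SDS lysis and S-Trap processing.

Lightly fixed cartilage still digests, and roughly 7,000 proteins is a reasonable target with data-independent acquisition. I cannot assume that for fetlocks, so I will divide the first few specimens and fix either before or after digestion. Early fixation should keep BNIP3 and hold HMOX1 down. Otherwise, I will cut smaller pieces and get them into fixative sooner.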